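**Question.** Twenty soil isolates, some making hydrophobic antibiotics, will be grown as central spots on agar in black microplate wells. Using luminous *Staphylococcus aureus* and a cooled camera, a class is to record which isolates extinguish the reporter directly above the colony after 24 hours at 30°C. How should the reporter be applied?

**Model answer.** The usual agar overlay requires an agent to cross a matrix, and places that it misses can seem unaffected. Kidney collecting ducts similarly look inactive after calcium dye is injected under the capsule, probably because it scarcely reaches them. Here, survivors may well glow at the wall, apparently through poor antibiotic diffusion, which is why screens that total each well's light need broth.

However, a rim hides a producer only if its light enters the score. This class is scoring the area above the colony in an image, and a dark centre remains visible whatever survives around it. Apply an ordinary agar overlay, photograph at 24 hours, and record which centres are dark.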